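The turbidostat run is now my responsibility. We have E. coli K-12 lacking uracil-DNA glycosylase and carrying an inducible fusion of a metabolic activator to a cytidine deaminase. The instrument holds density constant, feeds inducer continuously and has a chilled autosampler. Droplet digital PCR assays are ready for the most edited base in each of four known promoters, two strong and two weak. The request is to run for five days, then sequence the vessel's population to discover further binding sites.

What worries me is how many generations five days represents. Constant inducer keeps the fusion switched on, but the vessel also steadily washes out slower lineages. If heavily edited cells grow poorly, even their harmless promoter edits leave with them. That is the likely, though unconfirmed, reason why editing can peak early and then sink even in gently passaged flasks. I have no grounds to expect the final sample to be the richest.

As a rough calculation, without fresh editing the odds of being edited shrink by 2^(−sg). A growth deficit s of 0.1 over g = 30 generations cuts them eightfold.

I will have the sampler collect every six hours for two days and daily afterward, and I will freeze a pellet each time. Then I will run the four assays, plot edited fraction against time, and sequence genomes from the top of the curves, using three independent runs. About 24 hours is only a starting guess, since continuous growth could move the peak. If all four curves sag together, I will consider competition before rebuilding the plasmid.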